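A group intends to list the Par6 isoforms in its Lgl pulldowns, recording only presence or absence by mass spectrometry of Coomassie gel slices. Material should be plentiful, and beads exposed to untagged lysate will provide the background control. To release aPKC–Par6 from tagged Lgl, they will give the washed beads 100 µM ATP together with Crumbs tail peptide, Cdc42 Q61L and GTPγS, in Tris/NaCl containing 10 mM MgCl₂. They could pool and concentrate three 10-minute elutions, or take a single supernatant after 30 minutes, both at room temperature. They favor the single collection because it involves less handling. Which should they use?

Mass spectrometry will register peptides from whatever leaves the beads and ends up in the gel slices. The group wants those peptides to indicate which Par6 isoforms were associated with Lgl. For that to hold, each isoform must be released in a detectable amount, yield distinguishing peptides, and stand apart from background. The collection schedule bears mainly on release, and the assumption in choosing one supernatant is that leaving the products beside the beads loses nothing important.

Rebinding is the clearest way that assumption could fail, since three changes of buffer would remove freed complex and pull an equilibrium toward release. Here, however, ATP allows aPKC to phosphorylate Lgl, weakening the interaction, while Cdc42 and the Crumbs peptide remain present to engage Par6 and favor the released state. Any residual rebinding would probably reduce yield modestly, which matters little when material is plentiful and the result is only presence or absence. ATP exhaustion is also unlikely, because 100 µM should far exceed the bound protein, and washing removes most lysate ATPases and phosphatases. Magnesium is ample for the kinase. It slows nucleotide exchange on Cdc42, but Q61L hydrolyzes GTP poorly and should remain active throughout the incubation.

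Proteolysis has somewhat longer to act on early released protein in a single incubation, but half an hour on washed beads is mild, and identification tolerates some clipping. An isoform that responds poorly to Cdc42 or Crumbs could be underrepresented, yet both schedules supply the same reagents for the same total time, so pooling would do little to rescue it. Likewise, peptides shared between isoforms pose the same limit either way, and the untagged lysate control handles nonspecific binding in both.

Pooling therefore offers perhaps a little more recovery, at the price of a concentration step that can lose protein and the tripled load of added Cdc42 that would reach the gel. Neither the question nor the supply of material calls for that trade. They should take the single supernatant after 30 minutes.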